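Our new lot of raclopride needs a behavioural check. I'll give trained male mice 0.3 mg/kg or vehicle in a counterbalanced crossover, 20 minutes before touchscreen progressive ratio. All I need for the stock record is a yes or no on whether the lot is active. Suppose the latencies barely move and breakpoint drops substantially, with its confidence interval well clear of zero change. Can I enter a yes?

I should think about when these task measures mislead. The trouble comes when they all stay flat and someone concludes that the drug did nothing, or that movement was normal. Sulpiride at 100 mg/kg and 20 minutes sets that trap in well-trained males, lowering beam-break rates with no clear change in breakpoint or latencies.

In the case I'm imagining, though, breakpoint falls. That is already a drug effect, and no activity result could cancel it. Whether the mice stop sooner because they are less willing to work or because they are slower, the lot is active. Steady latencies don't alter that. I would need a separate activity analysis to say whether movement was affected, but the stock record doesn't ask.

So the ordinary paired comparison will do. I'll subtract each mouse's vehicle breakpoint from its raclopride breakpoint and note the mean difference, confidence interval, dose and delay. Given a clear drop, I'll enter a yes and release the lot for use.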